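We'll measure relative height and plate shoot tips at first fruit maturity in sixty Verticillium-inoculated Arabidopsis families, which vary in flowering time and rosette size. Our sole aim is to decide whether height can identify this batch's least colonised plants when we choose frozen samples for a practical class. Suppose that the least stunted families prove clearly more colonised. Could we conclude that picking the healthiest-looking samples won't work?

Yes, though your design has a familiar weakness for other purposes: the families differ in something that can contribute to both scores. Slow developers tend to be more stunted and less colonised, so timing probably links these traits despite their separate loci. That would mislead anyone claiming that height retention itself promotes fungal spread.

You are only asking what height tells you about these particular samples. If tall ones are more colonised, choosing them gives you more colonised material, whether timing explains all of the trend or none. Plot the unadjusted values, report the ordinary correlation, and choose your class samples from the plating results.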